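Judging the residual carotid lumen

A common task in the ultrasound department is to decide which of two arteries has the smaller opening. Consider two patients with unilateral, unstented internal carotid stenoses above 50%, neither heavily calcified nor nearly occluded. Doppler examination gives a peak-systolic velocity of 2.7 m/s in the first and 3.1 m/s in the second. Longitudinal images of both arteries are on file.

Measure each narrowing's total length first. From about 7 mm, longer lesions show faster jets at a given area, so velocity alone exaggerates their tightness. Estimate area in mm² as A = 0.31 × L/(PSV − 2.02), with length L in millimetres and peak-systolic velocity PSV comfortably above 2.02 m/s. If the lengths are 9 and 22 mm, the areas are roughly 4 and 6 mm², and the slower jet marks the tighter artery. Evidence across laboratories is mixed, so check these rough estimates against local reference imaging.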